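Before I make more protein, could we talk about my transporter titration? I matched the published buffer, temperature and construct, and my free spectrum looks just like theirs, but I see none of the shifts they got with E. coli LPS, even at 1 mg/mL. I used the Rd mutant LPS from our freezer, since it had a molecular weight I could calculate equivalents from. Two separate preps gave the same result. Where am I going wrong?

My best bet is the Rd LPS. It lacks the O-antigen that helps LPS disperse in water, so it forms larger, less accessible aggregates. Your calculated equivalents overstate what is available, and even a protein that recognises only lipid A can appear inactive. Unqualified "E. coli LPS" usually means smooth material.

1. Check the published serotype and purification grade, and match both, dosing in mg/mL. If unspecified, ask the authors or try O111:B4.
2. Compare peak heights in your existing spectra, since binding to large aggregates can remove signal without shifting it.
3. Titrate smooth LPS without detergent from about 0.1 mg/mL to the published concentration, or about 0.8 mg/mL. It also aggregates, so check heights before each addition. Expect small shifts without saturation.
4. If the Rd stock was cloudy, sonicate it warm and retest alongside, though rough LPS can fail even in detergent.

Hold off making protein, as yours looks fine. If heights are unchanged, you can add smooth LPS straight to a used sample. Should shifts appear, Ra LPS can test whether the complete core is enough, but a blank could again just mean poor dispersal.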